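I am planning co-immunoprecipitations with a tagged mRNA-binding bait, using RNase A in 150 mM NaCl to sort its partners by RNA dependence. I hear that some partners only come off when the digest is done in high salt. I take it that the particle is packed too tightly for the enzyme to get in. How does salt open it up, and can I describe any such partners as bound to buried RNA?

The effect is real, but burial is a hypothesis. PABP, HSP70 and RPS3 remain on overexpressed CERKL after RNase A at 150 mM NaCl, and they also tolerate high salt alone. Digestion at high salt reduces all three, so RNA helps retain them under that condition.

Salt could be exposing protected RNA, as you suppose. But you would see the same blot if the enzyme cut the RNA perfectly well at 150 mM and the proteins stayed together through contacts that salt disrupts. Partner recovery cannot distinguish those accounts.

Your experiment is the same either way. Divide one lysate into pairs at 150, 450 and 600 mM NaCl. Give one tube per pair 100 µg/mL RNase A and the other buffer, incubate them alike, and immunoprecipitate. Compare partner per unit of bait within each pair. Your complex may have a different salt tolerance, so try an intermediate concentration if the undigested control loses the partner.

For any partner that drops only with both treatments, write "RNA-dependent at high salt" and leave "buried" out of your conclusion.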